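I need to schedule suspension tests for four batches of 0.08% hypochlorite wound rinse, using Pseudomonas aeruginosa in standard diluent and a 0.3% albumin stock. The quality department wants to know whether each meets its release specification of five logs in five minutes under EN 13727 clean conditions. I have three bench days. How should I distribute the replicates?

Before counting tubes, I note that these bacteria will meet chlorine in a much leaner liquid than a wound provides. Taking away natural cover often makes killing easier, and replication won't remove that bias. Free hantavirus is readily inactivated by a detergent that can leave infected cells infectious, possibly through shielding. Similarly, low albumin overstates what this rinse does in exudate, probably for want of chlorine-consuming peptides.

That would mislead me if I were predicting performance in wounds. But the specification is defined under clean conditions, and weaker killing in exudate cannot change whether a batch meets it.

I'll keep the load as written and test all four batches on each day, using a fresh culture and a shuffled order. With the routine controls, that gives three independent results per batch to compare with the five-log limit.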